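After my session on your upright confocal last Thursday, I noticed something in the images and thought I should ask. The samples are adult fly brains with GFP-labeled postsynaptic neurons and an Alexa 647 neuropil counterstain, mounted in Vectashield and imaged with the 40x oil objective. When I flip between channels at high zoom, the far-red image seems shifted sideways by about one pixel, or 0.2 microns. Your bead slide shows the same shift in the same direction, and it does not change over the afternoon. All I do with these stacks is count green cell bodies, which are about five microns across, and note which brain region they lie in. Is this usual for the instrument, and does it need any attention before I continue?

Yes, this is usual, and it needs no attention before you continue. A steady offset of about 0.2 microns between green and far-red is ordinary for a confocal, and comes from small differences in how the optics handle the two wavelengths. Seeing the same shift on the bead slide, with no change over the afternoon, shows that it comes from the light path and that your samples are not moving.

It will not affect your results. You count cells in the green channel alone, so the offset cannot change the number. For assigning them to brain regions, the shift is only about 4 percent of a cell body's diameter, well below the uncertainty in judging a neuropil boundary by eye. You can use Thursday's stacks as they are and keep the same settings.

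It would only matter if you later measured something close to that scale, such as overlap between synaptic puncta. In that case, take a bead stack with the same objective and zoom, measure the offset in x, y and z, and translate the far-red channel by that amount in Fiji before analysis.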